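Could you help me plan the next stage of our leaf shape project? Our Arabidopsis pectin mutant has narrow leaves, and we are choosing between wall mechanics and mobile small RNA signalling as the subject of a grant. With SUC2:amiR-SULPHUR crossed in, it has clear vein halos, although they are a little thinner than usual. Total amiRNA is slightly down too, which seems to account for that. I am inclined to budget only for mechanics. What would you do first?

I would retest movement before dropping that aim. Your reporter sends RNA through primary plasmodesmata into the phloem, which delivers it to young leaves. Halos can thus persist even when secondary plasmodesmata are substantially impaired.

Start by crossing the mutant to a well-bleached, fertile ATML1:amiR-SULPHUR line. Select plants homozygous for both the mutation and the new reporter, and lacking the old one. Their mesophyll can bleach only if RNA arrives from the epidermis across secondary channels. Score bleached area as a share of the rosette, and take even partial regreening seriously.

Next, assay SULPHUR mRNA. Parental levels in isolated epidermis, with higher levels in whole leaves, would indicate that silencing works where it starts. Check that AGO1 loading is unchanged too.

Your lower amiRNA total does not settle the matter, as reduced abundance and poor movement can coexist. Compare the mesophyll/epidermis amiRNA ratio in the mutant, the parent and a hemizygous reporter control. If it drops specifically in the mutant, keep the signalling aim, although you will still need to establish a link to leaf shape.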